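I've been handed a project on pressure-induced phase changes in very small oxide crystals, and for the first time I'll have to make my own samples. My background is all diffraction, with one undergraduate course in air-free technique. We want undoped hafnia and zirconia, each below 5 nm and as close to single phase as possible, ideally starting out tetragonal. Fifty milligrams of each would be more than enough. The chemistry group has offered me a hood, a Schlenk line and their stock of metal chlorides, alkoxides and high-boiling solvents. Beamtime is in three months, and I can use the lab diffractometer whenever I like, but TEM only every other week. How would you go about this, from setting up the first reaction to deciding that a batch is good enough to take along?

I'd use the chloride and alkoxide reaction in trioctylphosphine oxide (TOPO), starting with zirconia, which reliably gives tetragonal particles around 4 nm. For tetragonal hafnia, add the precursors to fully heated TOPO. Heating them up together gives monoclinic rods, probably because nucleation during the ramp favors elongated growth.

1. Have a chemist supervise the first run and the hot addition. Use dry glassware, an internal thermocouple and a mantle, and weigh precursors in a glovebox if possible.
2. Degas 10 g TOPO at 110 °C for an hour. Under argon, add 2 mmol each of zirconium chloride and isopropoxide.
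3. Heat quickly to 340 °C and hold for two hours, vented through a bubbler.
4. Cool to 80 °C, add toluene, precipitate with acetone and wash three times. Expect a few hundred milligrams.
5. For hafnia, heat the TOPO alone to 340 °C, or 390 °C for slightly smaller particles. Stirring vigorously, tip in the equivalent precursors, premixed dry, all at once against flowing argon. Use a shield, since flammable, corrosive vapors evolve. Hold and wash as above. If rods appear, check the addition temperature, then try a shorter hold.
6. Screen every batch by XRD, saving TEM for the best. Keep the electron dose low, since the beam can turn hafnia monoclinic. Accept those below 5 nm by both methods, with no monoclinic contribution in a whole-pattern fit. Confirm with Raman or pair distribution analysis, since broadening obscures the differences between phases, especially tetragonal and cubic.

Aim to have duplicate batches by week eight. If tetragonal hafnia fails, take small monoclinic particles, made from the alkoxide in benzyl alcohol in an autoclave. Wash all samples alike, because residual ligand affects behavior under pressure, and recheck the phase if you strip the ligands.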